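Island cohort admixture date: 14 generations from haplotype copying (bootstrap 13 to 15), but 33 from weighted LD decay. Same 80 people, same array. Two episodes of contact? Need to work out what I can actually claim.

You can claim admixture, but not yet a firm date or two episodes. Copying can miss short, old tracts, background LD can inflate the LD date, and the bootstrap captures neither bias.

- Check that your donors distinguish the sources, even if source Fst is high. If panels are about equally related to both (low Rst in MOSAIC), or one is closest to both, 14 may be too young. Refit with better donors.
- Refit the LD curve with the same genetic map and matched references, starting at 0.5, 1 and 2 cM. A date falling towards 14 suggests founder LD or an older component.
- Compare one and two dates in GLOBETROTTER and MALDER.
- Simulate one pulse plus an island bottleneck, and see whether both methods reproduce your gap.

If two dates fit better and neither donors nor the simulation explain the gap, report "multiple or prolonged contact", since those are hard to separate. Otherwise, give both estimates as method dependent.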